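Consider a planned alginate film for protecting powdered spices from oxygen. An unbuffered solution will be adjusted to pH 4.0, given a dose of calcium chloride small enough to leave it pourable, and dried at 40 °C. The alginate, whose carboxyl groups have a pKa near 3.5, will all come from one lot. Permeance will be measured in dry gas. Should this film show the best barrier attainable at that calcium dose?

Alginate is notorious for varying between lots, but only one lot is involved here.

The more instructive detail is that crosslinking takes place half a pH unit from the pKa of the linking groups, without a buffer. Under such conditions a modest release of protons neutralizes many sites. A salt whose anion accepts protons opposes this change, whereas the salt of a strong acid cannot.

Calcium joins alginate chains through carboxylates, and chloride offers them no such protection. A fall from pH 4.0 to 3.5 would reduce their ionization from about three quarters to one half. The film might thus fall short of the best attainable, leading the experimenter to underrate alginate.

For this polymer, that is only a suspicion. It comes from low-methoxyl pectin, in which chloride gives a casting pH near 3.5, while equimolar acetate or propionate gives 4.4–4.8 and can lower oxygen permeance. Increased crosslinking is probably responsible, but even for pectin the results vary between laboratories.

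To settle the matter, divide the solution and replace each gram of anhydrous chloride in one half with 1.68 g anhydrous calcium propionate. Measure both pH values, and confirm that each half still spreads. Cast replicates and multiply their permeances by their thicknesses. If the suspicion is right, the propionate half should have the higher pH and the lower product, and should be adopted.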